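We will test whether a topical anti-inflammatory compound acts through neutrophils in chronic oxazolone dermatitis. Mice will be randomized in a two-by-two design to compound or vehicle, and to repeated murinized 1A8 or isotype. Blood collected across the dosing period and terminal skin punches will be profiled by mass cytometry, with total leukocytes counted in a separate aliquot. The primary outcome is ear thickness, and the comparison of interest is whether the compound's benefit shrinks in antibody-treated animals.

Conventional analysis would confirm disappearance of the neutrophil cluster and then test the interaction, but this ignores clusters that expand. Murinized 1A8 can combine total neutrophil removal with monocytosis in blood and inflamed skin. A compound acting on those additional monocytes could retain its benefit and appear independent of neutrophils. Because the rise is poorly characterized, we will estimate it in these animals.

Clustering will omit Ly6G, which treatment masks, and annotation will use CD45, CD11b, Ly6C, Siglec-F and CD115. Since depletion inflates surviving clusters' frequencies, each frequency will be multiplied by total leukocytes per microliter or per punch. Depleted-to-isotype ratios and 95% confidence intervals will be calculated separately within compound and vehicle arms.

Validation requires continuous neutrophil suppression and monocyte intervals within margins prespecified from control variability, in both compartments. A monocyte increase will suspend interpretation and trigger replication using rat 1A8 with matched controls. This less efficient regimen must itself demonstrate unchanged monocytes and substantially fewer skin neutrophils. Failing that, we will use genetic neutropenia under identical criteria. An interaction found only with murinized antibody will then be reported as unresolved.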